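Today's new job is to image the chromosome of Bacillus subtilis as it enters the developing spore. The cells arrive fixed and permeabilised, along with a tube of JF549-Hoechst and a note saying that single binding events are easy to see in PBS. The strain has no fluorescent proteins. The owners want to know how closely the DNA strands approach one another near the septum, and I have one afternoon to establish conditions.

The telling detail is that a rhodamine–Hoechst probe is sitting in PBS, with nothing in the sample that requires thiol-free conditions. Visible events do not mean that I am getting all the available photons. In fixed E. coli, such probes shine more brightly in a Tris and cysteamine (MEA) mixture without appreciably shorter events, so worry about dark states should not deter me.

My first candidate is therefore 100 mM Tris, 100 mM MEA and 10 mM NaCl, freshly prepared and titrated to pH 8.0 at the end, with no scavenger. I will try 400 pM probe and go no higher than separate spots permit.

I cannot promise that the benefit carries over to Bacillus, and JF549 gains less than JF503 does. I will therefore record the same cells in PBS and in the mixture, rinsing three times between them and leaving the laser and camera untouched. If unmerged photon counts and nearest-neighbour precision improve, while durations stay similar and the localisation rate stays level, I will use the mixture for the septum images.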